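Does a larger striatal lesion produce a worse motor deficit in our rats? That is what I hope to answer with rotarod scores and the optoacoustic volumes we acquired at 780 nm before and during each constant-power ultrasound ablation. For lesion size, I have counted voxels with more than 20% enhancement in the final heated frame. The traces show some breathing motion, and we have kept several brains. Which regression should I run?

Your size measure matters more than the choice of regression. Once brain coagulates, its signal can sink despite continued heating, probably because stronger scattering admits less light. A large lesion could thus contain few enhanced voxels, weakening or even reversing your association.

Rebuild the volumes from where the rise gives way to a fall. Normalize each voxel as (signal − baseline median)/baseline median, rejecting those that drop from the beginning. Pool them in 0.25–0.5 mm shells of r = √(x² + y² + (z/h)²), measured from the focus, where z is the beam axis and h is the focal length-to-width ratio. Given the breathing, mark shells that first rise and then fall faster than 5% per second during sonication. The inner and outer radii of the outermost marked shell give volume bounds through (4/3)πhr³.

Regress scores on the midpoints, then repeat with each bound. The slope cutoff has little validation, and labs disagree about the downturn itself, so check it against your saved brains and make sure unsonicated regions never trigger it.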